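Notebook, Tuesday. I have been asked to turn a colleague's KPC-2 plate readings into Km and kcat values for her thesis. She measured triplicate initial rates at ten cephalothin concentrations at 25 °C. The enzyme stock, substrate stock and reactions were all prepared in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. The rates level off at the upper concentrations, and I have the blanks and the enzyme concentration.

Before fitting KPC-2 data, I ask whether anything in the wells competes with the substrate. Phosphate does, with a Ki of roughly 7 mM, and the customary 50 mM buffer raises Km severalfold without spoiling the hyperbola. Had she used that, I would want new measurements in dilute HEPES and a buffer concentration series at fixed ionic strength.

Her reactions are already in 10 mM HEPES with salt, however, and so are both stocks. There is no source of phosphate, and HEPES at that strength is far below its estimated Ki of 300 mM or more. No correction or extra experiment is needed.

I will do the ordinary analysis. I will subtract the blanks, convert absorbance slopes to molar rates using the extinction change and path length, and fit v = Vmax[S]/(Km + [S]) by nonlinear regression. Dividing Vmax by the enzyme concentration gives kcat. After looking over the residuals, I will send her both constants with confidence intervals and the assay conditions for her methods section.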